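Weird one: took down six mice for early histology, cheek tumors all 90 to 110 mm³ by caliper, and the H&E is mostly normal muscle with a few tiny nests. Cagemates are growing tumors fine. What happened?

Most likely the calipers were measuring cheek, and the tumors really were tiny. A reading of 100 mm³ is only about 6 mm each way, which a fold of skin, muscle and fat can supply, even without injection swelling or Matrigel. Six mice all landing between 90 and 110 also fits, since real tumors usually vary more. The cagemates probably had similar nests that have since grown out.

There are three possibilities worth separating:

- If the reading was mostly normal tissue or swelling, the uninjected cheek may measure surprisingly close, and the cagemates' curves will show an early plateau before climbing. Edema largely disappears in processing, while residual Matrigel appears as pale, nearly acellular material.

- If the sections missed the mass, you may be seeing only its edge. A true 100 mm³ tumor should have been an obvious firm nodule at trimming. Missing it in all six is less likely, unless they were all oriented the same wrong way or the tumor stayed with the skin or jaw. Check the leftover fixed tissue and cut levels every 200 to 250 µm through two blocks.

- If there's more tumor than the H&E suggests, it will be scattered between muscle fibers. Pan-cytokeratin for a carcinoma, or a human-specific marker for a xenograft, will show it, though it's unlikely to account for the whole volume.

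I'd look at the cagemates' curves and order the deeper levels first. If those still show only nests, your implantation is fine and the harvest was simply early.

For the next round, measure both cheeks before injection and include two or three mice given only the injection vehicle, read blind, to find your caliper floor. Time the harvest by ultrasound or by CT with automated subtraction of the healthy side. Otherwise, wait for a discrete, growing nodule well above that floor. Take the full thickness of the cheek, ink the injection site and bisect through it before embedding.

If you also enroll treatment studies at 100 mm³ by caliper, you may be dosing microscopic disease or no tumor at all, and repeat readings won't remove the extra tissue. Use imaged baselines, or randomize on a fixed day and compare later absolute volumes instead of fold-change.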